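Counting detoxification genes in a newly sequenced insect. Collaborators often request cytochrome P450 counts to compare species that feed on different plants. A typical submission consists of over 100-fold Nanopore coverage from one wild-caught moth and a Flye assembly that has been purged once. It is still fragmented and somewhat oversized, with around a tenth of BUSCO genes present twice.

1. Postpone counting. Separately assembled alleles inflate families, and further purging cannot restore broken genes.
2. Align reads to the unpurged assembly with LAST and last-split, and exclude those assigned to purge_dups haplotigs, because they fork the graph.
3. Reassemble from scratch so Flye can rebuild those loci.
4. Repeat until no haplotigs appear, adjusting cutoffs because filtered depth halves.
5. Polish and annotate whichever round best balances contiguity and BUSCO duplication while preserving completeness. The last may not win.
6. Compare it with the submitted assembly, since evidence beyond tunicates is lacking.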